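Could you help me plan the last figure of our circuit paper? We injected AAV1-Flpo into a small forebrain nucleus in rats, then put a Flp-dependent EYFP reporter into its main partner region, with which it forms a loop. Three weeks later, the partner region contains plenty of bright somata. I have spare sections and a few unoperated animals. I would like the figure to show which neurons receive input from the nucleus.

First establish direction, because AAV1 also travels backward into neurons that project to your injection site. Projection strength won't settle this. In rats, AAV1-Flpo in the external globus pallidus at 7 × 10^12 vg/mL, with a Flp-dependent striatal reporter, appears to label mainly pallidal recipients despite a massive return pathway. Results elsewhere are mixed, so test your own loop.

Put FluoroGold into the same site in comparison animals, and label the nucleus's axons separately. Then look for a layer or compartment where terminals and tracer-filled cells disagree. This choice matters most, since matching patterns cannot reveal direction.

Within the reporter's spread, count somata in adjacent, equal areas of terminal-rich and terminal-poor tissue. Calculate rich/(rich + poor) for each animal. An EYFP fraction near FluoroGold's suggests retrograde labeling, while a strong shift toward the terminals supports transsynaptic spread.

The retrograde share is roughly capped at (1 − EYFP fraction)/(1 − FluoroGold fraction), provided retrograde virus samples cells as FluoroGold does and the reporter works equally in both zones. Call the cells putative recipients until optogenetic recordings confirm input.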